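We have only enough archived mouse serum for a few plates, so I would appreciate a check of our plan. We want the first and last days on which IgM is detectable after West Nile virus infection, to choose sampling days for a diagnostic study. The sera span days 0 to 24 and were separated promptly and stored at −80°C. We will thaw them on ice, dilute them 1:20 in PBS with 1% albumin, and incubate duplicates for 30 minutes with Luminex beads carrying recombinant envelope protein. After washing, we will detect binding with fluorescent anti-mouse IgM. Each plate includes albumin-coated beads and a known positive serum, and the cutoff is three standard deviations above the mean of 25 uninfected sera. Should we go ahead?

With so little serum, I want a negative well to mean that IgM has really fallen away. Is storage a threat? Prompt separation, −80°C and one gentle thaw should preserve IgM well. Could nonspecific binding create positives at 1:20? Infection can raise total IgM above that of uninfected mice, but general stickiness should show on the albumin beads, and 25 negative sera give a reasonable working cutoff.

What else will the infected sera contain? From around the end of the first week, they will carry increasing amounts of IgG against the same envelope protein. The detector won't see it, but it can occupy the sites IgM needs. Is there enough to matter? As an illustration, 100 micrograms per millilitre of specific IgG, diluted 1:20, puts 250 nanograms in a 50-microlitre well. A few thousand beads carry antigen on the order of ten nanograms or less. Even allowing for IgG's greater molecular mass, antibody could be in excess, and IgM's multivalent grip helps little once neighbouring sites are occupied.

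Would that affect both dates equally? IgG competition would mainly threaten the last, but could anything hide IgM at both ends? The gentle handling that preserves antibody also preserves complement, and nothing here inactivates it. IgM bound to a surface activates complement well, so deposited proteins might obstruct the detector. A strong positive control could survive that while weak samples vanished.

I can't calculate whether this matters at 1:20. Limited experimental evidence suggests that unheated serum can lose severalfold in signal, and that further dilution may fail to rescue scarce IgM. Laboratories differ in whether they see this, so it needs testing here.

I would hold the full run and use part of one plate to compare early, peak, late and uninfected sera, untreated and heated at 56°C for 30 minutes, both at 1:20. Include a few heated late aliquots depleted of IgG to check competition. Adopt whichever treatment best separates weak positives from negatives, and set the cutoff from identically treated uninfected sera. I think the risk justifies those wells, though heating may prove unnecessary.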